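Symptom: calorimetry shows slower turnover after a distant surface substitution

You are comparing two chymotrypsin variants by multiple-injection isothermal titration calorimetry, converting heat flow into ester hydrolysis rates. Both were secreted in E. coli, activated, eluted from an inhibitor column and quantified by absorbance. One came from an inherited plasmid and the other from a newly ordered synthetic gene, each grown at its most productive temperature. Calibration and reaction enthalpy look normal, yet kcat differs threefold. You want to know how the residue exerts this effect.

Possible cause: The residue may be doing nothing. For enzymes that fold with difficulty, synonymous codons and culture temperature can move apparent kcat this much. Calorimetry, like any rate assay, gives kcat only after division by enzyme concentration. Absorbance includes poorly working molecules, and an inhibitor column may retain them too.

Remedy: Above all, remake the pair from genes identical except at the substituted codon, using one expression temperature. Pick the temperature that gives the reference enzyme its higher specific activity. Keep host, induction, activation and purification constant, and grow more culture if yield suffers.

Run several independent batches. Where possible, titrate each and use kcat = Vmax/[active sites]. Accept a difference if it exceeds batch scatter and survives remaking both proteins at a second temperature. Until then, label the constants apparent and say that the substitution is confounded with production history.

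Limits: Support for this explanation is narrow, and misfolding is only inferred. Test your system by assaying one variant made both ways, but do not turn the result into a correction factor.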